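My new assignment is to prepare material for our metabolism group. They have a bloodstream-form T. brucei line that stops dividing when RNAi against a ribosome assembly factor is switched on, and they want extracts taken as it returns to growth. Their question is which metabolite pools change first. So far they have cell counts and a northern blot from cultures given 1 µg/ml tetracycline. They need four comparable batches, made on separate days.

Before making any extracts, I must find the lowest doxycycline concentration that fully stalls this line. With tetracycline-free serum, I will set up 0.3 ng/ml, flank it with 0.03, 0.1, 1 and 3 ng/ml, and include untreated and routinely induced flasks. The winner is the smallest dose that tracks the routine curve every time.

Simply copying their conditions could leave enough drug after washing to keep the target suppressed, and my recovery samples would really be knockdown samples. Dropping tetracycline to around 2 ng/ml is tempting, given its weaker binding, but it reportedly fluctuates more between runs, and I need matching batches. Doxycycline is potent, yet a few hundred pg/ml can be cleared well enough for cells to restart. Those figures come from one VSG line, and the variability claim is thinly supported, so my repeats will decide.

I will then pilot a 12-hour pulse and a 20 ml wash, following growth and mRNA for at least three days. Reinduction will test for escape. Dilution cloning against washed, uninduced cells will show whether only a minority restarts, which would complicate bulk extracts.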